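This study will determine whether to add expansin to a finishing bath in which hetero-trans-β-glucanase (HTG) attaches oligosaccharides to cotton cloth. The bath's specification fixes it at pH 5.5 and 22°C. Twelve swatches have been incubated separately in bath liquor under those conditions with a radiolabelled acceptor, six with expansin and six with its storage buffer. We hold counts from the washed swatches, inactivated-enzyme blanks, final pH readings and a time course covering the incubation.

The help that an expansin gives an enzyme on insoluble cellulose can vary with pH, and may disappear at the enzyme's optimum. A comparison at that value alone therefore misleads when the aim is to learn whether the proteins cooperate at all, or to choose working conditions. Those aims call for measurements on both sides of the optimum. Here the bath must run at pH 5.5, and the swatches were treated at that value. A benefit at another pH could not alter the decision, so we will use an ordinary two-group comparison.

1. We will confirm from the records that both groups stayed within specification and that incorporation was linear.
2. We will subtract the blanks and divide by swatch mass and incubation time.
3. We will report the difference in mean rates with a Welch 95% confidence interval, alongside their ratio.
4. We will recommend expansin if the interval supports a gain that justifies its cost.

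The conclusion will be stated for this bath and these protein preparations.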